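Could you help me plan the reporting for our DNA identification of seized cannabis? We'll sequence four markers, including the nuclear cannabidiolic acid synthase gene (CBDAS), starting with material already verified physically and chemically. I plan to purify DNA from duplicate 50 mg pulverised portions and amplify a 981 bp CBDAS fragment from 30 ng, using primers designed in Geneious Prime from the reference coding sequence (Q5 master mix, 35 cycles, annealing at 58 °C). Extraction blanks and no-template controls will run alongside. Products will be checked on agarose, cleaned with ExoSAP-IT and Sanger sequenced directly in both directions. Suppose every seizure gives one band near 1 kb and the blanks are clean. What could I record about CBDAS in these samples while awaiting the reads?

PCR amplifies any template that the primers bind well enough, and agarose reports only the approximate length of the product. CBDAS belongs to a family of closely related, intronless genes that includes THCAS, CBCAS and several CBDAS-like pseudogenes. Primers designed from one reference coding sequence can bind these relatives unless they were deliberately placed on distinguishing bases.

Would that matter here? The other copies would have to be present and give products of similar length, and both are likely. THC-dominant plants, which are common in seizures, usually lack a functional CBDAS while retaining pseudogene copies. These differ by substitutions and small insertions or deletions, and a few bases in 981 are invisible on a gel. A plant with no working CBDAS could therefore give a single sharp band. Clean blanks argue against contamination but cannot tell you which copy amplified.

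For now, you could record: "All seizures yielded a single band of approximately 1 kb with primers targeting CBDAS. Extraction blanks and no-template controls were negative. Product identity awaits sequencing." Do not yet record CBDAS as present or functional, or infer CBD production.

When the reads arrive, align them against functional CBDAS, its pseudogenes, THCAS and CBCAS, checking for frameshifts, premature stops and overlapping peaks. Mixed traces may need cloning or copy-specific primers. A pseudogene match would still support identification as cannabis, but should be reported as a CBDAS-like sequence.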